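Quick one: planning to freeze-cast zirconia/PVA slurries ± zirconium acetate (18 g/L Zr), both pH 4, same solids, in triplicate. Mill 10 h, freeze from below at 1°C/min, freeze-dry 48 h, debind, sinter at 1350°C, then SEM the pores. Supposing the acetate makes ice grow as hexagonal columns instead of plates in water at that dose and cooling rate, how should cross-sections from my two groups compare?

Freeze-casting was developed on aqueous suspensions of fine ceramic powders. It relies on particles that stay dispersed, are rejected by growing ice, pack between the crystals, and hold that arrangement through drying and firing. Ordinary submicron zirconia has these properties. It is insoluble at pH 4, a cooling rate of 1°C/min normally allows particle rejection, and PVA supports the dried walls. Sintering at 1350°C should shrink the body by roughly a fifth in each direction while preserving the shapes of the large pores.

One concern is that zirconium acetate could act through the particles, adsorbing on them and changing their charge, aggregation or packing. To change the prediction, it would have to strip most of the additive from solution or gel the slurry enough to prevent templating. However, 18 g/L is about 0.2 M zirconium, and a rough monolayer on a typical powder at ordinary loading would take up only a minority of that. Matching pH and solids also removes two major sources of difference. Altered dispersion could change pore size or wall roughness, but it offers no good route to regular sixfold facets, which reflect the symmetry of ice. With ice shaping in water taken as given, a particle effect is unlikely to overturn the result.

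The two groups should therefore look clearly different in sections cut perpendicular to the freezing direction. Without acetate, the pores should be elongated slots between roughly parallel walls, arranged in domains of differing orientation. With acetate, they should be much more equiaxed, faceted and often hexagonal, forming a honeycomb. Lengthwise sections will show aligned channels in both groups and will distinguish them less well. Transverse cuts are best compared at the same height, above the dense, disordered layer that forms next to the cold surface.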